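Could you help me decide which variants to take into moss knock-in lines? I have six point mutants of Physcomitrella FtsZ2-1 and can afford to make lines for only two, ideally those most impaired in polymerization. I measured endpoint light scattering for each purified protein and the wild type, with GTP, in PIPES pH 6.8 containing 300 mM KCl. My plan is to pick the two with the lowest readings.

Remeasure before choosing. Even wild-type FtsZ2-1 aggregates at neutral pH and elevated salt, so your ranking could reflect clumping. Prepare fresh, tag-free proteins at pH 9.5, then assay 7.5 µM of each at 25 °C in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Adjust with KOH, because sodium is inhibitory. Rank them by the scattering gained with 5 mM GTP over nucleotide-free controls, and inspect filaments by electron microscopy. These conditions are unproven for mutants, so first spin an aliquot of each to check that it stays soluble.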